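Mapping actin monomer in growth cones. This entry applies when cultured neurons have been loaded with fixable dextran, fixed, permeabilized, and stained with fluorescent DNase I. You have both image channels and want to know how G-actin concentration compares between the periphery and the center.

Dividing DNase I by dextran corrects for thickness but still counts probe bound to mitochondria and filament pointed ends.

1. Extract living sister cells for 3–5 minutes in cytoskeleton-stabilizing buffer with 1% Triton X-100 to release monomer. Wash, fix, and stain and image identically.
2. Calculate each region's residual fraction, f = mean extracted DNase I/mean fixed-first DNase I. Omit dextran, which washes out.
3. Report f beside enrichment. Expect it to peak in the organelle-rich center, meaning the ratio probably understates peripheral enrichment. Evidence is limited, so let your own values decide.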